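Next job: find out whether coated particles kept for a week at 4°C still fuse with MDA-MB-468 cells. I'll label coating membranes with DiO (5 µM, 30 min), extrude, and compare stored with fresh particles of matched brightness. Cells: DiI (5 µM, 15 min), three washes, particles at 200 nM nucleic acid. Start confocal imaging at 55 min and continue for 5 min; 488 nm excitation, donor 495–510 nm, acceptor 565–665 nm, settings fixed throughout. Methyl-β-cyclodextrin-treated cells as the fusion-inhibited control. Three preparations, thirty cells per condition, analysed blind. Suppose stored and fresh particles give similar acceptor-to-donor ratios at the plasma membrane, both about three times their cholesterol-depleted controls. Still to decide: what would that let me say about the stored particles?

The readout depends on DiO and DiI coming within a few nanometres of each other, which happens when particle lipids mix into the plasma membrane. Mixing should lower donor emission and raise acceptor emission.

DiO has an emission tail that reaches into 565–665 nm, so particles merely sitting on the surface will give some acceptor-channel signal. Could that account for the result? At fixed settings, bleed-through is a constant fraction of the donor signal. More bound particles would raise both channels together and leave that contribution to the ratio unchanged. The cholesterol-depleted controls have the same dye and settings, so they share the same baseline, and it cannot produce a threefold difference. Direct excitation of DiI at 488 nm is also shared, and if depleted cells bound fewer particles, it would push their ratio up and narrow the gap.

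The rise over the controls therefore reflects energy transfer, and its sensitivity to methyl-β-cyclodextrin is what fusion predicts. Matched brightness and timing make stored and fresh particles comparable, while three preparations scored blind give reasonable support. Report the ratios with preparation as the replicate, n = 3.

I can say that particles stored for a week at 4°C still fuse with MDA-MB-468 cells, as judged by cholesterol-dependent lipid mixing at the plasma membrane, and do so about as well as fresh particles at one hour and 200 nM.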